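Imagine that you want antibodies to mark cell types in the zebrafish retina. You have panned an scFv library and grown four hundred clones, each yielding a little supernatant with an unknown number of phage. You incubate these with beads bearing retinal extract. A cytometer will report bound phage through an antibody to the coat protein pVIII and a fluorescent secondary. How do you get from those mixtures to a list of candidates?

Most of you would start by washing. But a few phage stick to any bead, more stick when more are supplied, and fresh antibody labels them readily. You may end up selecting cultures for productivity.

So change the order. Pipette anti-pVIII into the unwashed mixture at one microgram per millilitre, and shake for an hour at room temperature. Now spin, wash once in PBS and apply your secondary.

Won't the floating phage steal antibody? They probably do, and we suspect that is why it helps, because less remains to label the accidental passengers. The mechanism has not been demonstrated, but background can stay low over roughly a hundredfold range of titre while binders remain visible.

Your retinal beads may behave differently. Before screening, dilute phage without an scFv across the expected range, stain in both orders, and choose the more level, reproducible baseline. Add a known binder, if you have one, to watch for dimming.

Then take forward clones whose geometric mean is at least double the average control. That line is arbitrary, and retinal sections must confirm your candidates.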